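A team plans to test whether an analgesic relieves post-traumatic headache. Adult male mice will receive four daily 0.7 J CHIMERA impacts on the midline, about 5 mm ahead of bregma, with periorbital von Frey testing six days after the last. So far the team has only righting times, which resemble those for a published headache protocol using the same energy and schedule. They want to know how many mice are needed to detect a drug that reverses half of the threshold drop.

Facial allodynia after repeated head impacts can depend on a few millimeters of placement. On this schedule, expect hits over bregma to lower thresholds clearly and hits about 5 mm forward to leave them near sham, although both delay righting similarly.

**1. Can the team size the experiment from the published threshold drop?**

They can do so only if the impact sites match. Righting time reflects loss of consciousness, which can occur without measurable trigeminal sensitization. At their forward site there may be almost no allodynia to reverse, so even a good analgesic could appear useless. Adding mice would do little to help.

**2. What should they do before choosing a number?**

They should center the impact over bregma, fix head position using external landmarks, and ink the piston to verify contact. Next they should pilot sham and bregma groups, adding the forward site at equal energy if they still want to consider it. They should fit threshold = sham mean + site effect and estimate the difference between sites directly, with a confidence interval. This local check matters because the evidence on placement is thin and defines no sharp boundary.

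Grimace scoring around day five and trigeminal ganglion Egr1 expression around day seven should confirm the phenotype. Brain Gfap, Aif1 and Cd68 cannot do so alone, since glial expression can rise without allodynia. If righting is delayed but thresholds stay flat, they should recheck placement before raising the energy or blaming the filaments.

**3. How is the group size then calculated?**

Let D be the drop at the chosen site and s the standard deviation between mice. The drug effect sought is d = D/2. For 80% power at a two-sided 5% level, each arm needs roughly n = 16s²/d² mice. They should use a cautious value of D, because halving it quadruples n.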